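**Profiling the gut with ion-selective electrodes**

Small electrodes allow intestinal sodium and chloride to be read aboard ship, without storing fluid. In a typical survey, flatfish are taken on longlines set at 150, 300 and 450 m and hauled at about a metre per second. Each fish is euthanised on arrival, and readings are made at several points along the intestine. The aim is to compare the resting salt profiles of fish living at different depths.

An electrode reads whatever fluid is present, including any that entered during hauling. A few minutes of ascent can apparently force seawater into the intestine, even in fish lacking a swim bladder. Anterior Na⁺, Cl⁻ and osmolality rise, Mg²⁺ is diluted, and the profile resembles progressive absorption. Deeper fish are also hauled for longer, which confounds depth with capture.

Resting profiles should therefore be measured after recovery. Move most fish from each depth directly into aerated seawater at their bottom temperature, and profile the remainder as a capture-affected comparison. Begin measuring held fish after about nine days and continue at intervals until readings are steady, because the shortest sufficient period is unknown. Leave them unfed and unhandled for at least four days beforehand.

Use one procedure throughout, note gut contents and check that each recovered fish's gut osmolality approaches that of its plasma. Within each depth, test group, position and their interaction, treating positions as repeated measures.

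This approach requires fish that survive hauling, and it cannot exclude a real pressure effect that fades in surface tanks.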